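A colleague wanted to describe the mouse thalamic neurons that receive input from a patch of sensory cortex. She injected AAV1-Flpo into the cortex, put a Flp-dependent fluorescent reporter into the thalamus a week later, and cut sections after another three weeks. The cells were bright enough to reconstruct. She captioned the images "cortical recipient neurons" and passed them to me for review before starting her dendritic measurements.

The caption needs support, because thalamus projects back to cortex and AAV1 also travels retrogradely. Reciprocity alone is no reason to discard the images, though. In rats, AAV1-Flpo in the external globus pallidus at 7 × 10^12 vg/mL, with a Flp-dependent striatal reporter, appears to mark mostly recipient cells despite an enormous return projection. Results elsewhere are mixed, so she must test her own pathway, where retrograde labeling could be substantial.

I recommended two comparison groups injected at her cortical site, one with an anterograde axon label and one with FluoroGold. She should find neighboring zones where terminals and retrogradely filled somata are distributed differently. Using equal areas within the reporter's spread, she should then calculate each mouse's fraction of labeled cells in the terminal-rich zone.

A viral fraction resembling FluoroGold's suggests retrograde transport, while a strong shift toward the terminals justifies "putative recipients." The retrograde share is roughly capped at (1 − viral fraction)/(1 − FluoroGold fraction), provided both agents sample projection neurons alike and the reporter works equally across zones. If terminals and tracer share one distribution, this test cannot settle her caption.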